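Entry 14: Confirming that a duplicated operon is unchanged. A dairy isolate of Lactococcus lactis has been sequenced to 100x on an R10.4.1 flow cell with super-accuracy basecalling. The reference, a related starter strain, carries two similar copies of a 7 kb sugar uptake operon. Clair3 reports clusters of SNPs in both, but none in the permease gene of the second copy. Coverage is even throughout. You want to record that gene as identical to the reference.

Record it as unresolved for now. In long, variant-dense repeats, even accurate reads can align to the wrong copy, diluting real SNPs until Clair3 and most other callers report nothing. Exchanged reads leave coverage even.

Check base counts across both copies for mixtures well above single-copy noise. Call again with Medaka, matching the basecaller model; it may recover the SNPs, though evidence is thin. Above all, build each copy's consensus from reads reaching well into unique flanks, or from a spanning assembly. Declare identity only if the mixtures vanish and that consensus matches.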